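In F1 mutagenesis screens, it is usual to assume one dominant allele, sequence the established line, keep homozygous variants and stop when a known gene rescues. That inference is unsafe. Two recessive mutations in different genes can produce a phenotype when both are heterozygous, and a line can fix one while losing the other. In C. elegans, double heterozygotes for loss of csnk-1 and a dual oxidase complex gene survive excess iodide, while single heterozygotes do not. Rescue of a homozygous line therefore need not explain its founder.

Sequence early, unbackcrossed descendants and keep heterozygous calls. A workable way to find a partner is to map the trait, knock down each candidate in the interval by RNAi in wild type, and score the selected phenotype. Include heterozygous candidates even when the line breeds true.

Recreate the leading allele by CRISPR in a clean background and test both heterozygotes and homozygotes. This exposes a recessive allele mistaken for a dominant one, though it does not identify the partner. Then compare double heterozygotes with each single heterozygote, and maintain lethal alleles over a balancer.

New mutations are heterozygous in the F1, selfing halves heterozygosity each generation, and unbalanced recessive lethal or sterile alleles decline. A likely explanation for partner loss is that selection fixes the allele that suffices when homozygous, while a partner in an essential gene is purged. Lethality plus a bottleneck during transfer or freezing could also do it. Sequencing early and keeping heterozygous calls works in either case.

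To check an existing line, cross it to wild type and score verified heterozygotes of the founder's sex at the original dose. If none survive, search the earliest material for a partner; if any do, use the recreated allele to distinguish true dominance from a partner that is still present.

Partner loss rests on one C. elegans isolate with closely linked tsp-15 and csnk-1 mutations, whose founder genotype is inferred. In 5 mM NaI, double-heterozygote survival is strong for csnk-1 with doxa-1. With bli-3 or tsp-15, only some animals survive, and weakly; the tsp-15 case is known only in males with the mutations in trans. Loss of unlinked or nonessential partners, and loss in other screens, are untested, so treat a missing partner there as an open possibility.

By default, sequence the earliest stock, keep heterozygous calls and test the leading allele as a heterozygote before accepting one gene as the whole explanation.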